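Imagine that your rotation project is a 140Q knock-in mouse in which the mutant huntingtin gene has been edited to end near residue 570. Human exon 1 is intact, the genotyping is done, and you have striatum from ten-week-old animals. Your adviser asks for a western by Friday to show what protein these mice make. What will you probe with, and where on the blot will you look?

Many of you will say 1C2, because it binds polyglutamine. But you could get an empty lane from a mouse that has the protein. What shows up in these animals is exon 1-sized, and at knock-in levels 1C2 can fail to see it. Write down mEM48, at 1:50 to begin with. It gives you the soluble fragment and the aggregates.

Now write down nitrocellulose, because this little fragment can be lost with PVDF. Run whole sonicated lysate, and keep the stacking gel for transfer. Your aggregates are in it.

Where do you look? Around 50 kilodaltons on a Tris-glycine gradient, even though you encoded something much longer. You may never see that longer product. Borrow a Tris-acetate gel, and the same fragment can appear around 100. That is why you run exon 1 transgenic lysate with a matching repeat next door. Add unedited knock-in for comparison, and wild type so that IgG heavy chain doesn't fool you.

Experience differs among labs, so test these choices on duplicate strips before Friday.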